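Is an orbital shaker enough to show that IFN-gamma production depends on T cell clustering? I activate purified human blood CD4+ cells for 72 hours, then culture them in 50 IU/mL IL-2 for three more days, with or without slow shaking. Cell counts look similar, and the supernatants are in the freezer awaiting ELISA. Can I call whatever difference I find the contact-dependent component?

Not by itself, because your shaken cells may also be less activated. Expect gentle agitation to reduce surface CD25 and ICAM-1 even after full stimulation and with IL-2 present. Similar counts do not rule that out. One untested explanation is that IL-2 in the medium cannot replace signals exchanged inside clusters. Since IFN-gamma rises with activation, your subtraction could exaggerate the direct role of contact.

On your next run, split each donor's activated cells into matching plates at the same density and volume. Stain for both markers at 0, 48 and 72 hours, and confirm that shaking disperses clusters without killing cells. Read intensity over the entire live singlet gate, because cells can fade while staying positive. For each donor and marker, work out d = log2(shaken/static). A value of -1 would mean half the signal.

If d is negative, report the ELISA difference as reflecting agitation, contact and activation together. Then probe contact independently with anti-LFA-1 in unshaken wells.

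Support for this prediction is limited and results elsewhere are mixed. An orbital shaker may give a smaller decrease than a rocker, so measure yours.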